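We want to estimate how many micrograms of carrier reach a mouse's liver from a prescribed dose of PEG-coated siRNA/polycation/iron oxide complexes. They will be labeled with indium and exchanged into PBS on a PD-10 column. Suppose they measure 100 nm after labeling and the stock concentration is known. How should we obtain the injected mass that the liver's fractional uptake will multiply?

Filter the pool at 0.22 µm and measure the filtrate's carrier concentration, C. This follows from the sample's history. Desalted complexes of this kind, labeled with nonradioactive indium, contain an extra micron-scale population. Filtration removes it, retaining about 80% of the material in the filtrate. Labeling and elution also add liquid, and pooling leaves some product behind, so stock concentration cannot supply C. A volume V delivers mass CV, and a dose D per kilogram at body mass M therefore requires V = DM/C. Inject that volume and multiply CV by the liver's fractional uptake.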